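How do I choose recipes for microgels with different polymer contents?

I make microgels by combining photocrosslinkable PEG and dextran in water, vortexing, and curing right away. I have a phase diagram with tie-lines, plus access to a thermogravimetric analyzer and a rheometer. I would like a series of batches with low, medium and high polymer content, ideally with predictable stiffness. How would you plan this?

Best answer: Build the series around overall PEG concentration, P. Tie-line endpoints tell you what droplets contain at equilibrium, but vortexing appears to partly homogenize the phases, and immediate curing captures that state. Choosing by endpoints can give indistinguishable or even misordered batches.

1. Spread P at least twofold, for example 2.2, 3.5 and 5.3 wt%, because pellet content changes less than proportionally.

2. Use your diagram to pick enough dextran to stay well inside the two-phase region, with the dextran-rich phase in excess. Sharing a tie-line is fine.

3. Calculate the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, whose densities, ρt and ρb, are about 1.0 and 1.1 g/mL.

4. Fix a short interval between mixing and curing. Roughly half an hour of standing can raise polymer content, and an hour may leave hardly any pellet.

5. Wash, swell and pack all pellets identically. Run thermogravimetry and divide the mass lost at about 350–425 °C by the wet mass. Fit fraction = a + bP and interpolate to your targets. Expect roughly 1–2% polymer, which understates the content inside particles because water sits between them.

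6. Make two batches with equal P on different tie-lines. They should agree. If they follow the endpoints, your process may be nearer equilibrium.

7. Regress stiffness on both P and VR, varying dextran at fixed P to separate them. It tends to rise with P and fall with VR. Test predictions on formulations omitted from the fit, and confirm by rheology of annealed scaffolds, since single-particle moduli scatter widely.

The evidence is thin, and homogenization is an inference. Recalibrate for other polymers or outside about 2.2–5.3% PEG and 22–39% dextran. Don't assume this carries over to pre-equilibrated phases, microfluidics or slow gelation.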